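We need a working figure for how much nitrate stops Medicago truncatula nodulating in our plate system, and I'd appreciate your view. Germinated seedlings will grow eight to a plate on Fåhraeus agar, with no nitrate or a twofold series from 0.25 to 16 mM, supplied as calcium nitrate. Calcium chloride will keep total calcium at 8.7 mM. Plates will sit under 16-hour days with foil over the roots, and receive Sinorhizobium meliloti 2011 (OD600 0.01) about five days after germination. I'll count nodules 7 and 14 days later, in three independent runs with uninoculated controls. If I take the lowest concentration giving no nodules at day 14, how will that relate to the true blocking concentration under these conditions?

Nitrate suppresses nodulation progressively through local and systemic signalling, so counts should fall as the concentration rises, and a twofold series will bracket the point where they reach zero.

Nitrate also changes root growth, which could matter if seedlings became too weak to nodulate. However, they rely heavily on seed reserves during the five days before inoculation, calcium is matched, and these nitrate levels generally support growth. Modest differences in root size might shift counts but would hardly abolish nodules. Any such contribution is also part of nitrate's effect in your system, which is what you want to measure.

Your figure should therefore be a sound working value, at or up to about twofold above the true blocking concentration. If 2 mM gives nodules and 4 mM gives none, for example, the threshold lies between them and 4 mM is the one to use. Take the lowest level that is clear in all three runs, with the nitrate-free plates nodulating well, and quote it as starting nitrate scored at day 14. If 16 mM still permits nodules, extend the series.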